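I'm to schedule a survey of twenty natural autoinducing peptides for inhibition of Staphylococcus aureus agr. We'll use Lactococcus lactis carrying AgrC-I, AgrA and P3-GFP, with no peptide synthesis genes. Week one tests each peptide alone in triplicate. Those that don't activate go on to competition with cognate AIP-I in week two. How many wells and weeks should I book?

Interference from the cells' own AIP would be the obvious concern, but they have no genes to make it. What affects my booking is that we discard candidates on the word of a receptor in a foreign cell. Outside its usual setting, a receptor may respond positively to something that normally blocks it.

That happens to AgrC-I in Bacillus subtilis, where the native inhibitor AIP-III gives about 70% of the cognate response and background can cut the window to twofold. With the reversal unexplained, I can only suspect it in Lactococcus, but week one might throw away real inhibitors.

I won't count on direction or size surviving the move. I'll book a pilot with vehicle, saturating AIP-I, AIP-II and AIP-III, each alone, which should reveal the window and whether either inhibitor activates. All twenty peptides will go into competition, making sixty wells plus controls for each run. Then I'll reserve a third week to confirm the important effects in an S. aureus reporter.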